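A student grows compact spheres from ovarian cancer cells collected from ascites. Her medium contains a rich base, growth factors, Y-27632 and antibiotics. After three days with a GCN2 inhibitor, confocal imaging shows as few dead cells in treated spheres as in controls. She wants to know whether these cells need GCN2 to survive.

**1. Most people would first lower the amino acids. Why does that fall short?**

Tightly packed spheres already have nutrient-poor centres, even in rich medium. Starvation also leaves Y-27632 in place, and this survival supplement can erase the core death that GCN2 inhibition would otherwise produce within three days.

**2. Which experiment should come first?**

She should wash formed spheres and set up vehicle alone, drug alone, vehicle plus Y-27632, and drug plus Y-27632. After confirming that withdrawal preserves viability and compaction, she should measure core and rim death at 72 hours, comparing each drug group with its own vehicle. Drug-induced death confined to the supplement-free pair points to masking. Support for this is narrow, comes from colon cancer and is not uniform across labs, so she must check it in ovarian cells.

**3. What if both pairs remain negative?**

She should establish TP53 status, since killing appears to depend on a working copy, and run responsive wild-type spheres alongside. She should also confirm that the compound prevents ATF4 induction during starvation. Glutamine restriction is merely exploratory, because labs disagree on whether inhibition then kills or protects.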